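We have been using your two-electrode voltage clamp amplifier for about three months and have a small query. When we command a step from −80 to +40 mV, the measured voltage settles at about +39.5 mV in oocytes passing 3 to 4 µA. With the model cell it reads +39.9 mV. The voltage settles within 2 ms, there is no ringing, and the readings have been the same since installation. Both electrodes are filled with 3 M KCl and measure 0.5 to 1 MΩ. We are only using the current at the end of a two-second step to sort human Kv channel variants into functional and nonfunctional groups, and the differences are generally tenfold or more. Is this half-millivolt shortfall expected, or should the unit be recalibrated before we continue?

Yes, this shortfall is expected, and there is no need to recalibrate. You can continue your experiments and use the data you have already collected.

A voltage clamp has finite gain, so it needs a small difference between the commanded and measured voltage to drive current through the electrode. That difference grows with the current and the resistance of the current electrode. For example, passing 4 µA through 1 MΩ takes 4 V, which at a gain of 8,000 requires an error of 0.5 mV. The model cell most likely reads closer to the command because it draws less current. Settling within 2 ms without ringing, with the same readings since installation, indicates a healthy, well-tuned clamp.

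Your error is about 0.4% of the 120 mV step. At +40 mV, most Kv channels are near full activation, so it would change the current by around 1% or less, which cannot affect a classification based on tenfold differences. Raising the gain would narrow the gap, but I would leave it alone, since you would risk ringing for no practical benefit.

A few routine habits will keep the screen reliable:

- Save the measured voltage alongside the current, so that any poorly clamped oocyte is easy to spot.
- Check the voltage electrode's offset after withdrawing it, and repeat recordings that have drifted by more than a few millivolts.
- Include wild-type and uninjected oocytes in each batch, so that poor expression or endogenous current does not mislead you.
- If a variant gives tens of microamps, inject less RNA or record earlier, because clamp errors grow with current.

If the shortfall ever rises to several millivolts at similar currents, or settling slows, first replace the current electrode and rechloride the silver wires, then check the bath ground. The unit would only need our attention if the model cell reading also moved clearly away from its present value at the same settings.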